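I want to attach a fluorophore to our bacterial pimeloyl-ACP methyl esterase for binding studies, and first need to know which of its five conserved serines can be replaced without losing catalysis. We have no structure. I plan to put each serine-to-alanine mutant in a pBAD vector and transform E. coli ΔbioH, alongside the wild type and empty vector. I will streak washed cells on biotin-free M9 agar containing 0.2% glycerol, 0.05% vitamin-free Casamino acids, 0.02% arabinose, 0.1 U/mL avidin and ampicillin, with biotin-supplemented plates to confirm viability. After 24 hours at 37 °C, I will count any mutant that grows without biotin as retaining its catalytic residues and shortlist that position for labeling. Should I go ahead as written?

The plan assumes that growth requires an intact active site, so the issue is what else could let a streak grow.

Biotin carryover is addressed by washing, vitamin-free Casamino acids and avidin, and the empty vector would expose both carryover and bypass by host esterases. The supplemented plates would reveal toxicity. Misfolding could prevent growth, but such a position would be a poor labeling site anyway.

The remaining difficulty is the mismatch between supply and demand. E. coli needs only hundreds to thousands of biotin molecules per cell, while 0.02% arabinose in glycerol can produce many thousands of enzyme molecules. Less than one turnover per enzyme per generation might therefore suffice. Once that demand is met, extra activity gives no extra growth, and a severely impaired mutant could resemble wild type at 24 hours.

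Even losing the nucleophilic serine need not abolish hydrolysis completely. The remaining pocket and oxyanion hole can still bind the ester and assist slow attack by water. There is thus a real risk of shortlisting the catalytic serine itself, and none of the proposed controls would reveal that error.

Lowering expression should make growth depend on activity again. Basal pBAD expression may well support the wild type, and glucose would reduce it further, whereas a crippled enzyme should need induction.

The plan should therefore change before it goes ahead. Streak the same strains in parallel with 0.02% arabinose, with no arabinose, and with 0.2% glucose in place of arabinose, each with its biotin control. Shortlist only mutants that match wild type at the lowest expression that supports wild-type growth, and treat rescue only at higher expression as probable impairment. Because even basal expression can hide moderate defects, confirm esterase activity with the purified, labeled candidate before binding studies.

At least one serine, probably in a G-X-S-X-G motif, is very likely to fail at low expression. Whether induction would rescue it is uncertain, but plausible enough to make the original criterion unsafe.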